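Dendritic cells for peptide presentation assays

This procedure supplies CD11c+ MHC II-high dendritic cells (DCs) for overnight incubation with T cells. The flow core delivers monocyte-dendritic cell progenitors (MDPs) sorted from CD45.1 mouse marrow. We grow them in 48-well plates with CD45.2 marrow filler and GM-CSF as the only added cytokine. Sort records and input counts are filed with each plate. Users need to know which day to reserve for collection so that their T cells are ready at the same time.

Reserve day 7, as usual.

1. Confirm the population on the sort record, because it sets the schedule. Granulocyte-monocyte progenitors would need a three-week culture, since their mainly CD32b-positive DCs peak after the second week. These plates receive MDPs, whose DCs peak by about day 7, so no extension is needed.
2. Seed 500–1,000 MDPs with 50,000 filler cells per well. The different CD45 alleles let you separate their descendants later.
3. Replace half the medium with fresh GM-CSF medium on day 3 or 4 to replenish nutrients and cytokine.
4. On day 7, pipette gently to recover floating and loosely attached cells. This leaves adherent macrophages behind.
5. Sort live CD45.1+ CD11c+ MHC II-high cells, because the filler also makes DCs and some donor cells are not DCs. Expect the sorted cells to be mostly CD32b-negative at this age.
6. Record yield as live cells × donor fraction × DC fraction among donor cells. Output depends on the medium, so use your own counts to decide how many wells the next assay needs.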